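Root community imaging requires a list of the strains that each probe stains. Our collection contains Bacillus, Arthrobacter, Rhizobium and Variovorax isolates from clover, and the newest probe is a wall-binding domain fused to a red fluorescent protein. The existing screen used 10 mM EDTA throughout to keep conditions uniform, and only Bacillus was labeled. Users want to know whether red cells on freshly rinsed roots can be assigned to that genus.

1. **Stain an untreated portion of every strain beside an EDTA-treated portion.** Include Rhizobium, Variovorax and any other expected non-binder. EDTA opens the envelope by releasing lipopolysaccharide and also disrupts S-layers, so it can take away ligands that cells on roots still carry. Until this is done, list the dark strains as unresolved.

2. **Keep everything else equal.** Begin with washed exponential-phase cells and roughly 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. Incubate for one hour at 37°C, with 10 mM EDTA in the treated tube only, then wash twice. Matching the tubes lets you attribute differences to EDTA.

3. **Run the free tag and a binding-site mutant.** These show whether an unexpected positive depends on the binding site. Test the mutant on the native host beforehand, because some substitutions leave binding intact.

4. **Inspect each field by phase contrast.** Count only whole cells, as broken material can collect probe.

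5. **Classify strains using both tubes.** A strain stained only when untreated belongs on the list and could be mistaken for Bacillus on roots. Staining in both tubes is compatible with an anchored ligand, although it need not be the same ligand. Brighter treated cells point to covered or occupied sites. Darkness in both supports no detectable binding for that isolate.

6. **Follow up lost signals.** Compare EDTA present during staining with EDTA pretreatment followed by washing and replacement of divalent cations. This helps separate a need for cations from removal of the ligand.

7. **Limit the claim to the strains tested.** These false negatives are known from qualitative imaging of a single S-layer homology domain, and their frequency and ligands remain uncertain. Your own pairs are the check for this probe. Assign red cells to Bacillus within this collection only if it alone stains when untreated.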